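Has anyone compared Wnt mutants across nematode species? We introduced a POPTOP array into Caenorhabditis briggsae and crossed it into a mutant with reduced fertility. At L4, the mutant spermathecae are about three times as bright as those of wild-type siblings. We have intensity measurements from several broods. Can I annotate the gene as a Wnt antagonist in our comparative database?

Normally a brighter mutant implies a lost antagonist, but that logic can fail in this organ. In the C. elegans L4 gonad, POPTOP can increase with nuclear POP-1, and loss of the activator LIT-1 doubles or triples it. Not all labs get consistent results, and your species may differ, so calibrate it yourself.

Reduce lit-1 function during the final day, reduce sys-1 separately, and divide each background-corrected signal by its matched control. If lit-1 loss brightens the tissue, intensity cannot settle your annotation. Check also that your mutant's increase needs POP-1 or SYS-1.

Above all, get localization and fate data. Image tagged POP-1 and LIT-1 in the spermatheca, count seam cells, and calculate the posterior/anterior nuclear POP-1 ratio in seam sisters. Establish your own baselines, since 16 cells per side and a ratio near 0.75 are C. elegans values.

Excess nuclear POP-1 with missing seam cells would suggest that the gene actually supports signaling, although seam evidence is indirect. Until then, enter "mutation increases reporter expression."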